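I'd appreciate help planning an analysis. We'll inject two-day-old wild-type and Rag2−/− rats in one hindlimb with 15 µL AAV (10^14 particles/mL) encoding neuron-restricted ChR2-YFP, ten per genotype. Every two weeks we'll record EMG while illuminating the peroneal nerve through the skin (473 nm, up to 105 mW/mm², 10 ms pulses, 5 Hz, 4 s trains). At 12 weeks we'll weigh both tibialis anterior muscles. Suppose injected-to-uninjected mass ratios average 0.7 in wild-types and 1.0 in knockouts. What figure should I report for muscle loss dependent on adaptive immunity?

The detail to notice is that the two genotypes may not receive the same amount of evoked exercise. If wild-types mount an immune response and lose ChR2-expressing axons while knockouts keep them, your test sessions will go on contracting the injected muscle only in the knockouts. In principle, a training effect could then lift their ratio and exaggerate the difference.

The amount of activity is far too small for that. Each train is 20 twitches over four seconds, and sessions are two weeks apart. Even dozens of trains per session would total a few minutes of low-frequency activity, against daily walking that uses the tibialis anterior on every step. Hypertrophy requires much more frequent and forceful loading, so this cannot plausibly account for a 30% gap.

The rest of the comparison is well matched. Using each rat's other leg accounts for differences in body size between animals and genotypes. Both groups receive the same injection, vector dose, opsin and illumination, and the knockout ratio of 1.0 indicates that these cause no appreciable net mass deficit without mature B and T cells.

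Report an adaptive-immunity-dependent deficit of about 30% of contralateral muscle mass. That is the wild-type deficit of 30% minus the knockout deficit of 0%, so essentially all of the observed loss depends on adaptive immunity. Calculate the ratio for each rat, and give the difference between genotype means, 0.30, with a 95% confidence interval from a Welch comparison of the ten animals per group. The interval needs your individual values and cannot be derived from the means alone.

Because the animals were injected as neonates and were growing throughout, suitable wording is: "At 12 weeks, the injected tibialis anterior was 30% lighter than its contralateral control in wild-type rats, with no mean deficit in Rag2−/− rats."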